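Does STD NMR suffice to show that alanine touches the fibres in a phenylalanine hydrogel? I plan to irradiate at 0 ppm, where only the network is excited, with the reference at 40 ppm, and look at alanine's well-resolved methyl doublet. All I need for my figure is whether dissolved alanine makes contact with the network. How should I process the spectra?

Yes, the standard experiment answers that. Trouble arises when people take a drop in the gelator's STD to mean that an additive has displaced it or weakened the gel. You are asking only about contact and reading alanine's own response. With irradiation confined to the network, that response reports saturation passed on from the fibres.

Collect interleaved saturated and reference spectra at a steady temperature, using several saturation times from 0.25 to 6 seconds. Process each pair identically and subtract the saturated spectrum from the reference. Integrate the methyl doublet and calculate STD = (I₀ − Isat)/I₀, taking I₀ from the 40 ppm spectrum and Isat from the 0 ppm spectrum. Then plot STD against saturation time.

A response that builds above the noise, even weakly, shows that alanine visits the network and returns to solution. No response suggests that it stays free. Put the difference spectrum and build-up curve in your figure, and report contact if the doublet builds up.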